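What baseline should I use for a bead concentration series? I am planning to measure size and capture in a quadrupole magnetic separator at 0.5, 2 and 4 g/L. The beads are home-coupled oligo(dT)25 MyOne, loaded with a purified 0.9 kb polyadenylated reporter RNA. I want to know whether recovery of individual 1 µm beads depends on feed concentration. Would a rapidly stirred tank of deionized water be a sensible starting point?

No, because you would be feeding the separator clumps. In deionized water these beads reach several micrometres within minutes, even with rapid stirring. It happens faster as concentration rises, and clumps are captured more readily, so your series could show a recovery benefit that says nothing about individual beads.

Fill the tank with lysis/binding buffer instead. For one litre, weigh out 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS, and set the pH to 7.5. You would expect salt screening to make things worse, but the stirred beads stay single across your range. Adsorbed SDS might be responsible, although that idea hasn't been tested.

Before each run, give 0.4 L of suspension 60 seconds of probe sonication at 52.3 kW/m³. Do the same after storage, since the fridge or freezer clumps them even in buffer. Should you want the reporter RNA intact, sonicate ahead of binding it.

Size each feed with buffer as the diluent, keep the runs short and stirred, and take the 0.5 g/L buffer run as your baseline.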